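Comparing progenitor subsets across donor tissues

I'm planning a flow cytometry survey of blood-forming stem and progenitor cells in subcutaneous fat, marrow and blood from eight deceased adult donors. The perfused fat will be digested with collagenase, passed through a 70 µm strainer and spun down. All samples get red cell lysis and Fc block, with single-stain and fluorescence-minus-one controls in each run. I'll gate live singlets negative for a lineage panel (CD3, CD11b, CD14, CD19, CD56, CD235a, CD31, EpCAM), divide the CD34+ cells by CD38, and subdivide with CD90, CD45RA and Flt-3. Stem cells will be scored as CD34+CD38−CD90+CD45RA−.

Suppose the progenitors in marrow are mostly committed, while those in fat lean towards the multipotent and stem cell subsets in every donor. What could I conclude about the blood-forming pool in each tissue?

You could conclude that the marrow pool is mostly committed, as expected, but you could not conclude that fat holds a more primitive blood-forming pool. Most of the cells scored as stem cells in fat would probably be adipose stromal cells.

Collagenase digestion and centrifugation yield the stromal vascular fraction, in which these cells are abundant, often roughly a fifth or more of nucleated cells. They are CD34+, largely CD90+, CD45RA− and generally CD38-low or negative, and they lack the markers in your lineage panel. CD31 removes endothelium, but nothing removes stroma. CD90+ stromal cells will land in your stem cell gate, and CD90− ones in the multipotent gate. True blood progenitors in fat are rare enough to be swamped.

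CD34+ cells from marrow and blood are overwhelmingly haematopoietic, so the error falls almost entirely on fat and would produce your pattern in every donor. Single-stain controls, fluorescence-minus-one controls and Fc block cannot expose it, because the antibodies are binding their proper targets.

Add pan-CD45, for which CD45RA is no substitute, and a stromal marker such as PDGFRα. Gate CD45-dim, CD34+, PDGFRα− cells before subdividing, and collect enough events for a very small population. Then sort those cells into colony assays alongside marrow. If the skew survives, you can report a more primitive surface phenotype in fat, although demonstrating actual stem cells would require long-term multilineage engraftment.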